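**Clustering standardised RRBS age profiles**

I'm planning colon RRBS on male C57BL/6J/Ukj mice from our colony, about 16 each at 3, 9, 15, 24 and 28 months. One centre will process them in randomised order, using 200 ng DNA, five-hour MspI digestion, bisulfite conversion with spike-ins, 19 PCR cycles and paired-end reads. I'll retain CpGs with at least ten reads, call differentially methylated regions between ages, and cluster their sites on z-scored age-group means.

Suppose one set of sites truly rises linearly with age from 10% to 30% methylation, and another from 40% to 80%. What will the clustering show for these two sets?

Z-scoring each site across the five age means subtracts its average and divides by its standard deviation, which removes both baseline and amplitude. Your two sets are linear in age over the same interval, so both reduce to the same profile: about −1.24, −0.66, −0.08, 0.79 and 1.18, using the sample standard deviation.

Sampling noise could blur that, particularly for the shallower set. At the minimum of ten reads in each of 16 mice, read sampling gives a rough standard error of three to four percentage points per age mean, somewhat more with PCR duplicates and variation between mice. The true means have standard deviations across ages of about 8 and 17 points, so both trends should survive. The 10% to 30% sites will scatter more widely around the shared profile, but will not have a distinct shape.

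You should therefore see the two sets together in one cluster that gains methylation steadily with age. Forcing extra clusters would mostly split them by noise. Membership will indicate shared timing and direction, so to distinguish the 20-point rise from the 40-point rise, report each site's starting methylation and unstandardised slope, about 0.8 and 1.6 points per month respectively.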